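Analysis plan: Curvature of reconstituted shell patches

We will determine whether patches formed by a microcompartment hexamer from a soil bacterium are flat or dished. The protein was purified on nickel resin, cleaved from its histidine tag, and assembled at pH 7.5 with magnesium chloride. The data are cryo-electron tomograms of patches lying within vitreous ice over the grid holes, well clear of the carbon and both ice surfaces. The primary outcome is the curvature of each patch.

These data arise when assemblies floating in buffer are rapidly frozen, imaged at successive tilts, and reconstructed in three dimensions. Tag removal and magnesium would be a concern for AFM on mica, where direct adhesion can flatten a sheet that a flexible cationic tag would leave free to bend. Our patches touch no support, so we will analyse the cleaved preparation by ordinary surface fitting.

We will include every separate patch whose outline can be traced, regardless of its apparent shape. We will mark points along its midplane and fit both a plane and a sphere, taking curvature as 1/R, where R is the fitted radius. A patch will count as dished only when its departure from the plane exceeds the uncertainty estimated by independent retracing.

Because the limited tilt range blurs some directions more than others, we will check whether curvature varies with patch orientation. We will report distributions by patch width and preparation. Conclusions will apply to assemblies in this buffer, since their shape in cells may differ.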